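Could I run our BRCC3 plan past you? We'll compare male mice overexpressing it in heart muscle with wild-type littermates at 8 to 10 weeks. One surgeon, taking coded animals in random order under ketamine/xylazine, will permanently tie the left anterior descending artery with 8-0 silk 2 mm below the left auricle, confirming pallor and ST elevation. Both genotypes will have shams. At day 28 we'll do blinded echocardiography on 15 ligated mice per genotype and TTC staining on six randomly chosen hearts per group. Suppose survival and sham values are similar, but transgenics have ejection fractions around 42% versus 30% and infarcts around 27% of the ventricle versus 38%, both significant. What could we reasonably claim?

My first thought is whether the transgenics could simply have received smaller injuries, since the territory below a ligature varies between mice. But that would need to favour one genotype consistently. You have littermates, one surgeon working on coded animals in random order, a fixed landmark and confirmed ischaemia, so surgical variation should just add scatter to both groups. Similar survival argues against selective loss of the worst hearts, and similar shams mean the transgenics didn't start with better function.

By day 28, TTC is distinguishing living muscle from established scar, so it measures the infarct after healing and remodelling. Six hearts per group is modest, but they're randomly chosen, and an infarct 11 percentage points smaller fits well with an ejection fraction 12 points higher in the larger, blinded comparison.

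So you could reasonably claim that cardiac BRCC3 overexpression improves the outcome of permanent coronary occlusion in young adult male mice, with better preserved systolic function (42% versus 30%) and a smaller infarct scar (27% versus 38%) at four weeks.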